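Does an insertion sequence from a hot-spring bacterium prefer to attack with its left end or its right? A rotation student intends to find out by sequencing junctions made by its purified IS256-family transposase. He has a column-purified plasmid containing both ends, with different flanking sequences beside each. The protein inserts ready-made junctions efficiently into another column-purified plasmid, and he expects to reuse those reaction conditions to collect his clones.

**1. What should he change before collecting junctions?**

He should cut the donor once in the backbone, sparing the ends and flanks, before adding transposase. Purified plasmid is mostly supercoiled, which can help integration while leaving end joining undetectable. He could otherwise spend weeks cloning PCR artifacts. Because this preference is established for just one enzyme, he should run an equal amount of uncut donor alongside.

**2. Would digesting the finished reaction serve equally well?**

No. The enzyme would already have faced the unfavorable substrate, and digestion cannot create junctions. Cutting the uncut comparison after stopping it is still useful, because both samples then enter PCR in the same form.

**3. How does he identify the attacking end?**

He amplifies with outward-facing primers, checks one-ended and no-protein controls, and sequences a few dozen clones, expecting many to be something else. In each true junction, the spacer matches the flank of the attacked end, so a left-flank spacer means the right end attacked. Any bias he finds applies to this donor in vitro.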